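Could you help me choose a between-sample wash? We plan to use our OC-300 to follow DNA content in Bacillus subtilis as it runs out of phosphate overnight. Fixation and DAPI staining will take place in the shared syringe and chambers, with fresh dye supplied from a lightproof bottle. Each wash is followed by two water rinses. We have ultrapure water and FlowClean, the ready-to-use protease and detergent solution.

Most people would ask about the dye fading overnight, but your lightproof bottle takes care of that. I'd think more about the fact that cleaning and sample preparation take turns in the same space. An agent that digests dirt can't tell it from the next specimen, so any trace left behind becomes an unplanned treatment.

Your cells would receive that treatment during staining. With two rinses, FlowClean used neat or at 10% can alter DAPI fingerprints, probably because droplets survive, and you might read the altered pattern as a response to starvation. Nor does strength buy cleanliness, since neat cleaner leaves about as many cells behind as water does.

Mix one part FlowClean with 99 parts ultrapure water. After every measurement, run it through the ports, syringe, chambers and tubing, including the line to the cytometer, and then rinse twice with ultrapure water. Before the real run, confirm that your strain's DAPI versus forward-scatter pattern matches a manual preparation. Even with this wash, expect about 1–4% of each sample to turn up in the next, so don't treat a faint remnant of the previous time point's peak as proof that some cells are lagging.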